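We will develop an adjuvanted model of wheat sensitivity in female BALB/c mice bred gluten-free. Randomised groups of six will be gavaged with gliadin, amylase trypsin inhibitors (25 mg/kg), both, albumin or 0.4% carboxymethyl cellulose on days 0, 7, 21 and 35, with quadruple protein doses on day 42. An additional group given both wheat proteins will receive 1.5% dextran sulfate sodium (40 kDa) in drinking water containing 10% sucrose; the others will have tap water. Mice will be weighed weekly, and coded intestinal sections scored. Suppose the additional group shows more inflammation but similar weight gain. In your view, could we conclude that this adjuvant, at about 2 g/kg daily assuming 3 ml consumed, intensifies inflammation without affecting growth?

Let's check the dose first. At 15 mg/ml, 3 ml delivers 45 mg of DSS, or roughly 2 g/kg for a 20 to 22 g mouse. But 3 ml is a plain-water intake, and mice drink 10% sucrose avidly, often two to four times as much. DSS may temper that appetite, but we have no reason to think the effects cancel. At 6 to 12 ml, the dose would be roughly 4 to 9 g/kg.

Now we set the calories side by side. The drink supplies 0.4 kcal/ml, so even 3 ml gives 1.2 kcal against a daily requirement of roughly 10 to 12 kcal. At 6 to 12 ml, it supplies about 20 to 45%. Mice compensate by eating less chow, but often incompletely. They might gain only 2 to 4 g over six weeks, and a retained surplus of 0.3 kcal daily amounts to over a gram of fat. That could readily hide a growth deficit.

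Only this group gets sugar, which also affects our histology. High sugar intake can alter the microbiota and mucus barrier and worsen DSS colitis. DSS is probably the main cause of the extra inflammation, but we cannot separate its share.

So no, we could conclude only that DSS plus sucrose increased inflammation at an unknown, probably higher, DSS dose, with sugar possibly masking impaired growth. We should drop the sucrose or give it to every group, measure fluid and chow intake, and include DSS without wheat proteins to distinguish an adjuvant effect from ordinary colitis.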